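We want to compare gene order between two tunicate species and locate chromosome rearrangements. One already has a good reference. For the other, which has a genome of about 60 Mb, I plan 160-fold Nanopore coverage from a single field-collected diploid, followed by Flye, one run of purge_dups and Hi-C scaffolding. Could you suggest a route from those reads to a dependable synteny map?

Your map depends on the contigs you scaffold. Surviving haplotigs, which are redundant allelic contigs, can masquerade as duplicated blocks, and purging won't rebuild fragmented sequence. If one pass leaves few, proceed. Otherwise, I suggest the following, though it has never been set against re-purging and joining.

Flag haplotigs with purge_dups. Align reads uniquely to the entire assembly, haplotigs included, using LAST and last-split. Drop the reads on haplotigs and start Flye afresh. Save each assembly, revisit the depth cutoffs as coverage falls, and continue until nothing is flagged. With data like yours, the first rounds typically bring longer contigs.

Take the round with the best compromise between contiguity and duplicated BUSCO genes, even if it isn't the last, excluding any with appreciably lower completeness. Score a re-purged, unjoined first draft the same way, and prefer it unless your round is better.

Finally, map the unfiltered reads. Unspanned joins or new stretches at double the normal diploid depth call for restoring reads or using an earlier round. Scaffold the assembly that passes, then compare gene order.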